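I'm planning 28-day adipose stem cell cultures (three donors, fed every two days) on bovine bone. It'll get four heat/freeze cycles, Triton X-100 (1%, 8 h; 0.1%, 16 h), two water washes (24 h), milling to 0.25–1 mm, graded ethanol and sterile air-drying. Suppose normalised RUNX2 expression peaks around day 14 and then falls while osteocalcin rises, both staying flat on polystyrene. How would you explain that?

A fall in RUNX2 could reflect injury from processing residues. Triton can adsorb to porous bone and survive water washes, but the subsequent ethanol series extracts it further, along with lipid. Ethanol evaporates on drying, and feeding every two days dilutes remaining leachables and loose debris. Toxicity sufficient to drive the pattern should be strongest early and cause general deterioration, which fits poorly with a day-14 peak followed by rising osteocalcin. Residual bovine RNA is similarly unconvincing, since it should be degraded and could not increase with time.

The preparation also changes what the cells encounter. Heating can denature collagen and growth factors, while milling exposes rough mineral that adsorbs serum proteins and exchanges calcium and phosphate with the medium. These effects could be substantial, but they are part of how the granules act. They limit attribution to any one cue, particularly native growth factors, without making the response spurious.

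The likeliest explanation is osteogenic differentiation promoted by the granules. RUNX2 rises during commitment and normally declines as osteoblasts mature, while osteocalcin is a later marker. Flat expression on polystyrene in the same medium argues against medium or culture age alone. Mineral chemistry, topography and three-dimensional growth probably all contribute, although these transcripts alone do not demonstrate new bone formation.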